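Why might a trusted protocol discard the membrane it is meant to collect? Plant biologists catch vacuole membranes above a light sucrose layer. In shoots of the succulent Salicornia bigelovii they are denser, possibly from extra protein, so most would sink through. A cutoff carries the properties of the material it was devised for.

**Exercise.**

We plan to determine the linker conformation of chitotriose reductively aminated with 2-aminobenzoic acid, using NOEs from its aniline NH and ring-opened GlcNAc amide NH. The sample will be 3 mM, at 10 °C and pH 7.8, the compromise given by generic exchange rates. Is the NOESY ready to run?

**Solution.** One setting rests on numbers from other molecules, and such numbers make a newcomer seem more ordinary than it is. The generic rates correspond to the customary membrane density, and pH 7.8 to the sucrose layer. If it is too low, aniline restraints may be lost.

Hyaluronan tetrasaccharide with this label does best at pH 9.4, where generic rates predict no amide signal. For chitotriose that is only grounds for suspicion, so screen first. Record 1D spectra in 95% H2O/5% D2O at 10 °C from pH 6 to 10, closely spaced above 8.5. Run the NOESY where the weaker linker NH is best, and apply the structure near neutrality only if proton and carbon shifts match those at pH 6.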